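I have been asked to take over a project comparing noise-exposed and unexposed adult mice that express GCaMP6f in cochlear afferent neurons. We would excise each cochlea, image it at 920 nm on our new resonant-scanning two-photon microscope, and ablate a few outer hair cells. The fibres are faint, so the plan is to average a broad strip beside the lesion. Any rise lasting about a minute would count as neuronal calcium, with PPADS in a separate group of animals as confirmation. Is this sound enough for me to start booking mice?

A trace from that strip will be the sum of all the light reaching the detector, whether or not GCaMP emitted it. Excised mouse cochlea with no indicator can brighten after ablation, including after noise trauma. In adults this is smaller and less frequent, but it mostly appears in the outer hair cell region, exactly where I will be looking. Its source is uncertain, and I don't know how much our optics will pick up.

Neither planned criterion protects me. The intrinsic damage response also lasts about a minute. PPADS reduces intrinsic activity too, although that isn't established for adults specifically or for the immediate response.

So my first job is to ablate several sites in about three age-matched, indicator-free mice, keeping our power, gain and lesion settings. I will run the same strip analysis and compare the raw fluorescence change with that in GCaMP tissue. Dividing by baseline would distort the comparison, because the baselines differ. A change of optics, age or preparation will mean checking again.

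Next I will confirm expression by GFP immunostaining, and outline expressing fibres and diffuse patches separately on standard-deviation projections. That gives me separate traces, though the fibre outlines may still contain intrinsic light.

The drug design needs changing too, since pooling across animals can hide an effect. In each cochlea I will ablate once without drug, then in 100 µM PPADS at a fresh site tens of microns apical to the first. Drug-free pairs will show what a second lesion does by itself. This costs two lesions per cochlea and won't tell me where the light comes from.

If indicator-free brightening is negligible, I can keep the strip analysis. If it is appreciable, I will include indicator-free tissue in every noise and drug condition, analyse only verified expressing fibres, and call only the clear excess calcium. I will book the indicator-free mice first.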